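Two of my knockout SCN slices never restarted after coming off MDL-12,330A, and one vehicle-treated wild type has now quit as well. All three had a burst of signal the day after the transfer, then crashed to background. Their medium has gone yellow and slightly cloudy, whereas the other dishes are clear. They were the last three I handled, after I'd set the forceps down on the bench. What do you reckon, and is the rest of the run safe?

That's almost certainly contamination from the forceps, probably bacterial. Cloudy yellow medium and a dead vehicle control point away from MDL toxicity. The rest are probably safe, as they're clear and were handled earlier.

1. Remove the three dishes unopened. For confirmation, look for bacteria under phase contrast, then discard them, as rescue is rarely worthwhile.
2. Wipe their positions with 70% ethanol, autoclave the forceps and discard medium opened for that transfer.
3. Keep the others sealed and check daily for three or four days for clouding, yellowing or a sudden burst.
4. Log all three as contaminated, so the knockouts don't count as failures to recover.

Next time, keep spare sterile forceps in the hood and rest the working pair in a sterile dish.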